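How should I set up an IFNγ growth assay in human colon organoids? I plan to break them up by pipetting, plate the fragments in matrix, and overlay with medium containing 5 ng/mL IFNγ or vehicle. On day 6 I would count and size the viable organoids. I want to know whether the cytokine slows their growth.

Plate without IFNγ, and add cytokine or vehicle 24 hours later. In mechanically passaged mouse small-intestinal organoids, an otherwise tolerated dose given at seeding can reduce how many fragments establish, which looks like slower growth. That is only a risk for your human cultures, and the right interval may differ, but a day's wait costs little.

Watch the dose too, because 5 ng/mL can be toxic to human colon organoids even after a delay. Start treatment at 24 hours, and include a lower concentration.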